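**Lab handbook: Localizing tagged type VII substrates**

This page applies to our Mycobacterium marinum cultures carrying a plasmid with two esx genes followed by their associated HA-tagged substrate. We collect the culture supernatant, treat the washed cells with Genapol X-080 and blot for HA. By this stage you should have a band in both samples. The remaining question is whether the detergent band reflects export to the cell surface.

Supernatant bands arise from released protein, whereas Genapol bands arise from protein that detergent removes from cells. The requirements can differ, so a secretion motif mutation may erase the first band without weakening the second.

1. **Delete the plasmid's esx pair as your first control.** This can remove both bands, whereas calling a motif mutant's band background could discard your entire signal.
2. **Retain the promoter, ribosome-binding site and complete tagged substrate, motif included.** Production must continue.
3. **Blot both strains' whole cells, supernatants, extracts and extracted pellets.** An empty supernatant cannot validate a surface control.
4. **Probe a lysis marker and PE_PGRS proteins.** These reveal leakage and failures of extraction or general export.
5. **Require clear cellular HA, with none in extract or supernatant.** This control has little testing across substrates. Do not demand accumulation, because blocked proteins often fail to build up.
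6. **If extractable HA persists, test a mutant of the responsible secretion system.** Chromosomal esx copies, pair-independent export or nonspecific extraction could explain it.
7. **Immunostain intact bacteria.** Extractability does not establish exposure.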